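Cysteine replacement is supposed to remove one reactive group from a protein. In bacterially produced AMPK, an energy-sensing enzyme, one such replacement also prevents a self-phosphorylation that supports drug binding, possibly because the cysteine's oxidation triggers it. The mutant can appear drug-insensitive despite being functional.

Sec22b knockdown is supposed to interrupt deliveries from the endoplasmic reticulum (ER) in immune cells. It can also nearly erase a class of endosomes that aid antigen presentation, possibly by misrouting, so the delivery route may be overrated. Both interventions take away something that nobody thought to measure.

Exercise.

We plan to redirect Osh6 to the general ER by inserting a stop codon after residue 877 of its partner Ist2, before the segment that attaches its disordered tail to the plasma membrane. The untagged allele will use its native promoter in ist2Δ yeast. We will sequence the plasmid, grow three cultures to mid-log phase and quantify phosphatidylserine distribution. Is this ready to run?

Solution. The stop codon corresponds to the replacement or knockdown, and detachment is its intended effect. The unmeasured property, like the phosphate or the endosomes, is the condition of the remaining Ist2. If that deteriorates, a lipid defect will be credited to relocation that never happened.

The analogy only tells us to look. The specific knowledge is that tagged Ist2[1–877] can mislocalize and appear aggregated even at native-promoter expression. Rescue by a substitute plasma membrane anchor suggests that the tail needs two fixed ends. Findings differ among labs, so the plan needs a pilot.

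Tag the construct and image it with full-length Ist2 and an ER marker, requiring a nuclear ring without stray puncta. If it fails across transformants, try Ist2 residues 704–761, which bind Osh6, on another ER protein with a 23- or 40-residue spacer. Since this graft is untested, confirm its location and Osh6 recruitment, against a binding-site mutant, before measuring lipids.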